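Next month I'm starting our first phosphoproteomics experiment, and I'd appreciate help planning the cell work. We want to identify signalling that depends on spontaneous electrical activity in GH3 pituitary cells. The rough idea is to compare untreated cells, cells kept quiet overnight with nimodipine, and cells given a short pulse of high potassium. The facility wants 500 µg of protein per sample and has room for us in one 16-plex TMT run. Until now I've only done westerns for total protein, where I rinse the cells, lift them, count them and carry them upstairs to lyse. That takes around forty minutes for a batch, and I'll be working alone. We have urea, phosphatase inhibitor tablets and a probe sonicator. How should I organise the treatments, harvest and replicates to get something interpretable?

The main change is to lyse directly on the dish, because phosphorylation shifts within seconds to minutes and wouldn't survive your forty-minute harvest.

I'd run four conditions with four replicates: vehicle, overnight nimodipine, 15 minutes of nimodipine, and a five-minute potassium pulse. The short block best reveals signalling maintained by spontaneous activity, whereas overnight treatment adds adaptation. Adapted cells may rebound on washout and look stimulated, so keep nimodipine on the treated dishes until lysis, including in their rinse. Start with 1 µM nimodipine, protected from light, and confirm by calcium imaging or recording that it quiets your cells. Your hits will strictly reflect L-type channel dependence.

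Use 50 mM final potassium, added from a warm isotonic stock. Give every dish matching additions and DMSO, and avoid fresh serum, which triggers signalling itself. Prepare replicates from separate passages on four days, with all conditions each day in random order.

Grow one 10 cm polylysine-coated dish per sample to 70 to 80% confluence, and stagger treatments five to ten minutes apart. Make fresh 8 M urea in 50 mM HEPES, pH 8, with your inhibitor tablets, checking the recipe with the facility. Beside the incubator, aspirate, rinse once with ice-cold PBS, drain well, add 400 µl of buffer, scrape and freeze on dry ice. Aim to get buffer on within 30 seconds. Keep it at room temperature, since urea crystallises on ice and carbamylates proteins when heated.

Later, sonicate all sixteen in short bursts without warming, spin at 16,000 g for ten minutes, and measure protein by BCA on a fivefold dilution. Ask the facility to analyse some unenriched material too, so you can separate phosphorylation from abundance changes, and include harvest day in the statistical model.

Rehearse once first, checking yield and blotting for phospho-ERK and phospho-CREB. Potassium should raise them, and nimodipine may lower them. If you get under about 700 µg, move to 15 cm dishes so there is enough left for validation.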